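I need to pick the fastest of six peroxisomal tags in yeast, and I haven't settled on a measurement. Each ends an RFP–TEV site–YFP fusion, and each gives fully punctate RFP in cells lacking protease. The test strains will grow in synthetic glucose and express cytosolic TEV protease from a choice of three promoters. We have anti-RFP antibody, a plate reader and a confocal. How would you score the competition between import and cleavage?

Overloading the import machinery is the usual fear, but your fully punctate RFP shows that it is coping. The harder issue is that you want to know which of two events came first, and the first may not prevent the second. When a transporter moves proteins without unfolding them, a bound enzyme can go along and act later. Counting modified molecules then lumps the two orders together.

For your reporter, a cut before import and a cut after it give identical fragments. TEV probably does travel into peroxisomes on its substrate, so a western would underrate the quick tags, and you could discard your best one as ordinary.

Use the confocal and follow RFP, the part that loses the tag. It reaches a peroxisome only if import comes first, and a later cut leaves it there. YFP keeps the tag either way, so use it to draw the peroxisome masks. Acquire unsaturated images of live cells with identical settings, subtract background, and divide mean RFP inside the masks by mean cytosolic RFP.

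With that ratio as B and a peroxisomal volume share v of about 0.0085, the fraction imported is Bv/(Bv + 1 − v). Spots twenty times brighter than the cytosol thus hold only about 15% of the RFP. Rank all six under one promoter, using the strongest if the leaders otherwise leave too little cytosolic signal to measure.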